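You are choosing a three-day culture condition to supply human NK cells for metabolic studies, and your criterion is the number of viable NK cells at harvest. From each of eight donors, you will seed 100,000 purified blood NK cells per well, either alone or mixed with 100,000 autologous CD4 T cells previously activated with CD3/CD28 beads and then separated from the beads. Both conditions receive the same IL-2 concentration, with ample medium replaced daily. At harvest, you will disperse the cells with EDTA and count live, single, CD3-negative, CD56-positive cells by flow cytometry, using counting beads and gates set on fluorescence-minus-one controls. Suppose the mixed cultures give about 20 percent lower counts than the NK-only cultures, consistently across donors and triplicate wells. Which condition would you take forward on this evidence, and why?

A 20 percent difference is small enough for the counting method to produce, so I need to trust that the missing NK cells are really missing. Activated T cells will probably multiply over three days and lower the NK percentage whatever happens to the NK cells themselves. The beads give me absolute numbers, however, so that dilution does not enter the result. Beads cannot correct for cells that I misclassify, and my definition requires every NK cell to remain CD3-negative. In one condition there is no source of CD3, while in the other the NK cells spend three days against cells covered in it. Could some end up on them? Immune cells do pass surface proteins across their contacts, and a gate drawn on a fluorescence-minus-one control would reject even dim recipients. Dispersal and singlet gating would not help, because these would be single cells.

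That argument only opens the possibility. It is from measurements in activated T cell co-cultures, though only a few, that the transfer appears to be substantial, sometimes marking a third or more of the NK cells. A consistent 20 percent deficit could thus conceal equal or better yield, so I would not choose on this evidence.

I would first look in the existing files for a CD3-dim shoulder among CD56-positive singlets. To settle the yield, I would rerun both conditions with NK cells dye-labelled before seeding and count the live, labelled, CD56-positive singlets, including those dim for CD3. NK-only culture wins only if its advantage survives that recount.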